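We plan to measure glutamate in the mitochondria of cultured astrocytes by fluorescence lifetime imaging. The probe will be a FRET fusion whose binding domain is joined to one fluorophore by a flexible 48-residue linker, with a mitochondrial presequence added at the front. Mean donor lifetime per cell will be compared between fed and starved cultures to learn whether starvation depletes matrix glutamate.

The long flexible linker calls for a localization check. A different sensor, NTRC–roGFP2, stays in the HeLa cytosol with a 45-residue linker but reaches mitochondria with a 30-residue one. Our probe may not share that behavior, but a mean lifetime would not reveal a wrong compartment.

We will image 48-, 30- and 20-residue versions against a mitochondrial marker, using one vector and presequence. Poor targeting will prompt shortening before any change of composition or presequence. Only a version that localizes correctly and still responds to glutamate will enter the starvation analysis.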